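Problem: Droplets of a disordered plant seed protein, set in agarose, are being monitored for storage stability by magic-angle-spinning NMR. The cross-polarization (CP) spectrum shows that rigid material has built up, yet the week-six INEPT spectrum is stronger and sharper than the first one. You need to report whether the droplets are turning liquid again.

Remedy: Do not infer melting. The remaining liquid protein may simply tumble faster, so more signal survives transfer. Plot the signals separately, since solid can appear within hours and INEPT can climb after CP plateaus. Measure proton and carbon transverse relaxation times, then divide each INEPT area by exp(−tH/T2H − tC/T2C), where tH and tC are the total transfer delays. If the gain disappears, it requires no extra liquid protein. Results differ between laboratories, so run this test on your material, and exclude proteolysis and droplet dissolution with supernatant gels and microscopy.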